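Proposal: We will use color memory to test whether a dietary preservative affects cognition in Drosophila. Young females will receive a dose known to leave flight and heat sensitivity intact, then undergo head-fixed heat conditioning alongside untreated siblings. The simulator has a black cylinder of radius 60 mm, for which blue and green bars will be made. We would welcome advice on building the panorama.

Review: The usual objection, that treated flies might just fly badly or feel less heat, is met by your choice of dose.

However, you hope to detect a drop in a response whose baseline depends on a display not yet designed. An animal can perceive a cue at many retinal positions and remember it well at only some. Choose a poor one, and controls have nothing to lose.

On black, the natural choice of eye level is such a position, as is the lower field. Why is unknown. Both groups could discriminate the colors, avoid the heat and score near zero afterward, and you might call the preservative harmless.

Specify bars centered 20° above the eye's equator, with heads measured and leveled. Use four in alternating colors, each 40° wide, extending from 10.6 to 34.6 mm above the eye. Because the optimum may vary with strain and rig, compare elevations from −20° to +30° in untreated flies, and confirm clear heat-off memory at the chosen one before dosing.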